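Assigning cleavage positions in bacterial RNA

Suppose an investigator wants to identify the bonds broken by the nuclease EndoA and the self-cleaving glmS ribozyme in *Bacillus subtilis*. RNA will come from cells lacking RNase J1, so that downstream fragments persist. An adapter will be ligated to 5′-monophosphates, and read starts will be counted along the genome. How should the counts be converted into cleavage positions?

Both reactions leave 5′-hydroxyls, which this ligation cannot capture. In this mutant, the peaks appear two nucleotides downstream of the cuts, and sometimes four or more for EndoA. Neither the raw coordinate nor a fixed subtraction is dependable.

Begin at glmS and expressed EndoA recognition sites, numbering the first nucleotide after cleavage +1. A dominant +1 needs no correction. If a later position dominates, or nothing appears, use end-enriched RNA sequencing (Rend-seq), with 25 seconds of fragmentation and fragments of 15–45 nucleotides. It recovers original ends, although shifted ones can accompany them. Confirm each cut from the upstream fragment's 3′ end, mapped by Rend-seq with T4 polynucleotide kinase dephosphorylation in cells lacking PNPase, RNase R, RNase PH and YhaM.

A student may ask, "Do we actually know what moves the peak?" The cause is unsettled. The best guess is that an unidentified activity trims the hydroxyl end and leaves a phosphate. The upstream end stays at the cut regardless, so assign the bond where the two fragments adjoin.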